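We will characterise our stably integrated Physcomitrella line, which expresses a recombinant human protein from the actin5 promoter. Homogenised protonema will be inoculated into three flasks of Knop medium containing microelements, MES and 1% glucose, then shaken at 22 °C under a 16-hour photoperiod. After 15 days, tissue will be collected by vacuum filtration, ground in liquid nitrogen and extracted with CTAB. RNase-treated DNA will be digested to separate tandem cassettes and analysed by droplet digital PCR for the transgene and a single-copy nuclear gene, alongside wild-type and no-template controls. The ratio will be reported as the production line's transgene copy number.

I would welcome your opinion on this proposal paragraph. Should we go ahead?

We are measuring a ratio of two sequences in the same DNA, so the question is what could change one count without changing the other. Over 15 days, the culture may draw down its glucose and shift from chloronema towards caulonema, with some cells doubling their DNA content. That could affect protein yield, but whole-genome duplication raises the integrated transgene and the reference together. Plastid DNA adds mass without contributing either target.

Moss can also maintain transforming DNA outside its chromosomes, which would inflate the count. However, this is a stably integrated line, and unintegrated DNA tends to be lost during growth without selection, so we have little reason to expect a substantial contribution.

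The tighter numerical limit is droplet capacity. The genome weighs roughly 0.5 pg, so 1 ng supplies about 2,000 reference copies, or around 0.1 per droplet. A ten-copy transgene would then sit comfortably at one per droplet, while a hundred-copy array would leave almost no negatives. At roughly 0.2 ng, even that array falls to two per droplet, with a few hundred reference positives still available. A workable range therefore exists, and saturation would be obvious on the droplet plot. Finding that range is ordinary assay setup, and the paragraph does not commit us to an unsuitable input.

The less visible error would be tandem copies travelling in one droplet and being counted once, but the digestion already addresses that. CTAB extraction removes much of the inhibitory polysaccharide, endpoint counting tolerates modest differences in amplification efficiency, and the wild-type control would reveal any signal from native sequences such as the actin5 promoter.

I am fairly confident that the risk of a misleading copy number is low. Go ahead as planned.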